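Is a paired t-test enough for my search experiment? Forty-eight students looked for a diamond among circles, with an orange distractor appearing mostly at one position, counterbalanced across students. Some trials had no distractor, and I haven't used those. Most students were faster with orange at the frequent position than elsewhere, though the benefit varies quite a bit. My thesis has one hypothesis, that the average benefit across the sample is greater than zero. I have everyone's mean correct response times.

Your hypothesis concerns the sample average, and that makes the paired t-test the right choice.

This score needs more care when you correlate it with another ability, such as memory. People who are more strongly captured by a distractor have more to suppress, so you would then use the no-distractor trials to adjust for capture. You would also recheck reliability without bivariate outliers, since a few extreme people can make individual scores look stable. You aren't ranking students or relating their scores to anything, so neither issue affects your claim. An average effect can be robust even when individual differences in it are mostly noise, and the variation you noticed is already included in the standard error.

For each student, subtract the frequent-position mean from the mean for the other positions. Give the distribution of differences the usual look, then calculate t = mean difference / (SD of differences / √48), with 47 degrees of freedom. Report both condition means and the benefit in milliseconds with its confidence interval. The no-distractor mean can simply go in your descriptive table.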